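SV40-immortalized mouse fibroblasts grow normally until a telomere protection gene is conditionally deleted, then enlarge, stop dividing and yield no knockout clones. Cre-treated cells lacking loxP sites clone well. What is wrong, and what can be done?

The deletion is probably working, and the cells cannot proliferate with uncapped telomeres. Your control makes Cre toxicity unlikely.

Persistent damage signaling can arrest cells despite large T, partly through incompletely inhibited p53. Chromosome fusions and endoreduplication can also prevent division independently of p53. Around day 4, check p21, DNA content and metaphase telomere FISH, and test whether Trp53 knockout restores growth.

For most purposes, keep the line floxed and study bulk populations three to five days after Cre. If you need clones, supply an inducible or degron-tagged copy before deleting, which also tests specificity. If fusions dominate, as with TRF2 loss, removing Lig4 or 53BP1 can suppress them, though it may not restore growth. Genotype any survivors, since they often escaped deletion.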